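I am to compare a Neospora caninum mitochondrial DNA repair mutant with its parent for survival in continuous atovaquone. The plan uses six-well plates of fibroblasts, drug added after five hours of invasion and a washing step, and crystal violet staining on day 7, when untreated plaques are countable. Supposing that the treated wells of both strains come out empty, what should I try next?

Most people would worry that the drug had blocked entry, but the parasites will be inside before they meet it.

What bothers me more is that the staining date comes from unhindered growth. Anything that is merely slowed looks like a failure if judged on a healthy timetable. Brain barrier cultures made from mouse stem cells look leaky on the two-day schedule of many human models, yet seal in about a week, for unknown reasons.

My unsealed layer would be a cluster of living parasites too small to clear a patch of fibroblasts. I would underestimate survival, and might miss a difference between the strains. Shortening the exposure is tempting, but would measure recovery after washout.

Toxoplasma with impaired mitochondrial DNA repair can survive continuous atovaquone without plaques at days 5–7, and needs about twelve days. In Neospora I can only suspect this, so I will repeat with the same dose left on and include spare plates. On days 5 and 7, I will search those at high magnification for healthy vacuoles. Vehicle plates will be fixed while countable. Treated plates of both strains will stay undisturbed and be fixed together, provisionally on day 12, or when the spares show that any clusters have become plaques.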